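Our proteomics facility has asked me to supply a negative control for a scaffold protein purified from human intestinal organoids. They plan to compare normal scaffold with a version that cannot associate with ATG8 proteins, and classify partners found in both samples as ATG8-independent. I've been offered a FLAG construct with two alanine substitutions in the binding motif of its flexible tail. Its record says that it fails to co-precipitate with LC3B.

The whole classification hangs on this control. A scaffold that has let go of LC3B may still hold the GABARAPs, for instance, and assemble its usual complexes. Their passengers would appear in both samples, and we would mislabel them as independent.

So before anyone grows more organoids, I want two candidates side by side. One is the offered construct. The other will lack about ten residues, from just before the core's aromatic residue through +8, taking out downstream contacts that might keep it attached. I must leave any localization signal intact.

Each candidate, along with wild type, gets seven pull-downs: plain GFP and GFP fusions of the three LC3s and three GABARAPs. Endogenous p62 will tell me whether the fusions work. My score is captured scaffold over its input, divided again by captured bait, as a fraction of the wild-type score.

I'll supply the smallest change that consistently cripples every interaction while leaving expression, distribution and stability alone. The ten-residue span has only one protein behind it, so lingering binding would send me back to adjust the ends or seek a second motif.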